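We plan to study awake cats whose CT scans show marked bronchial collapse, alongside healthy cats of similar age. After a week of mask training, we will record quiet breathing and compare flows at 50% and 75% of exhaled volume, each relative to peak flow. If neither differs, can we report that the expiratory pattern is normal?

Both of your landmarks are set by how much has left. Such landmarks can all be passed during an initial rush, leaving a lengthy, slow finish unmeasured.

If your cats expel more than three quarters of a breath quickly, both readings could look healthy whatever followed. You could report only that those two ratios were similar.

This happens in awake dogs, where severe bronchial collapse can cause rapid early emptying and a long low-flow tail without a scooped loop. In cats it is only a suspicion, so check by plotting flow and remaining volume against time for five to ten steady breaths. Measure the share of expiration spent below 25% of peak flow after the peak, excluding leaks and resting pauses. A hidden tail should give a larger share and an earlier fall in volume. Judge both against your healthy cats, because canine cutoffs may not transfer.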